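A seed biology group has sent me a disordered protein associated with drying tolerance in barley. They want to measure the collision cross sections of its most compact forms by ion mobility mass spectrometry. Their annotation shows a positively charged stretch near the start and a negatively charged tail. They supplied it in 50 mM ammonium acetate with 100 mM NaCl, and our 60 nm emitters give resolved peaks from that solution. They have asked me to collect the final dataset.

Exchange the protein into about 20 mM ammonium acetate without NaCl: that is my first job. Resolved peaks only tell me that the emitter tolerates salt. If the positive stretch holds the tail close, salt screens that contact, and the opened chain yields extended, highly charged ions. Attached sodium does little to shrink them.

Using I = ½Σcᵢzᵢ², with each ion's concentration and charge, the supplied solution comes to 150 mM. Replacing it with 150 mM ammonium acetate would leave the screening in place.

I will run the original and dilute samples in replicate, with matching tips and gentle settings. For each, I will sum the area-normalised cross section distributions of all charge states, weighted by their intensity shares, and compare means and compact fractions. Watching one peak would hide movement between states.

This behaviour is documented for only one protein, so I will also run a folded control of similar mass, which should not expand with salt. My report will describe relative populations, because kinetically trapped ions are not exact solution structures.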